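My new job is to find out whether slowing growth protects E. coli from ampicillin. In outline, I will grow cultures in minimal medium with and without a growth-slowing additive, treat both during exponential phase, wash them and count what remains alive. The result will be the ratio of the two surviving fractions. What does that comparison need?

A quick ratio of LB colony counts could turn modest protection into an enormous effect. That happens in at least one uropathogenic strain in M9-glucose. Plates miss all but about a fiftieth of its ampicillin survivors, yet match imaging once 80 g/L α-methylglucoside is present. A fewfold benefit therefore looks like several hundredfold. I cannot count on recovery losses cancelling, or on other ways of slowing growth making plates accurate.

So I will estimate most probable numbers. Washed cells go through triplicate serial dilutions, 50 µL into 450 µL of their own treatment medium without drug, in 48-well plates. After several hours of lag and roughly 28 doublings, with evaporation limited, I will score growth and use an MPN table. The slower culture will need longer.

I will plate the same samples before and after treatment, resolving any untreated mismatch first. Plates earn a place only if treated counts fall within about fivefold of MPN, roughly its own error, in both arms. Until then, both halves of my ratio come from liquid counts.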